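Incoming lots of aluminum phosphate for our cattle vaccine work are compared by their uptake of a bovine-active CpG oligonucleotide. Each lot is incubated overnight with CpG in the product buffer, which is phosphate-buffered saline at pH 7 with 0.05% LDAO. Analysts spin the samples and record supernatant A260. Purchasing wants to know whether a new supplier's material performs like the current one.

Supernatant absorbance shows how much CpG stayed dissolved, but cannot show why the rest left. LDAO at this level can remove unbound CpG, probably by precipitation, even from neutral saline that looks clear. Two lots could therefore appear equivalent because they share a buffer.

1. Total the LDAO from every stock, since carryover adds to the exposure.
2. Incubate and spin aluminum-free CpG with zero, carryover and full LDAO. The evidence is limited and varies between laboratories, so this oligonucleotide needs its own check.
3. Divide each blank-corrected A260 by the detergent-free value to obtain recovery. This is the decisive comparison, because a product-buffer control can itself lose CpG.
4. If recovery is low, suspend the supplier comparison and omit components singly to identify the cause. Reduce LDAO if it is responsible, then retest.
5. Once recovery is complete within replicate error, calculate each lot's bound fraction as 1 − (sample A260/control A260), since loss can now be attributed to adjuvant.
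6. Measure zeta potential without CpG, because negative lots should bind little.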